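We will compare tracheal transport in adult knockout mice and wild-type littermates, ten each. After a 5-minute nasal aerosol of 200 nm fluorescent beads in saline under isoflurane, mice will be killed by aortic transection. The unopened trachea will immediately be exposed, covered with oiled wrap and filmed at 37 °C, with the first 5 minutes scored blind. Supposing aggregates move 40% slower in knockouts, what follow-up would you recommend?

Your measurement comes after breathing and circulation stop, so I considered whether transport might run down. Cilia beat autonomously, though, and warm, moist tracheal epithelium keeps transporting for much longer than five minutes. Absolute speeds may differ from those in a living mouse, but an artefactual 40% gap would require knockouts to deteriorate much faster than identically handled littermates. That is unlikely, and comparing the first and last minutes of your films would reveal it. Drying and cooling are similarly minor concerns with an unopened, covered trachea at 37 °C.

I would take the result as impaired mucociliary transport and next ask whether the defect lies in the cilia or in the material they move. Start with high-speed video of freshly excised, rinsed trachea to measure beat frequency, waveform and coordination, and stain for ciliated cell coverage and cilium length. If those are abnormal, examine axonemal structure and basal body orientation by electron microscopy. If they are normal, measure periciliary liquid depth, mucus solids and Muc5b and Muc5ac, then assess ion transport in an Ussing chamber. Recovery of transport after washing off the native mucus would point towards mucus or hydration, whereas persistent slowing would point towards the ciliary apparatus.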